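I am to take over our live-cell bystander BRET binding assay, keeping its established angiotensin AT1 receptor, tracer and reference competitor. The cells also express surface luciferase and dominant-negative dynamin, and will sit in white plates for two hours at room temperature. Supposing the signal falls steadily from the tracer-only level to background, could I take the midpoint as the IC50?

I would be leaving a drug on cells that maintain part of my detection system. If a treatment changes that part, the readout moves for reasons unrelated to the quantity I want. Here, the competitor would have to change how many receptors sit near the luciferase.

That may be what happens at β2-adrenergic receptors. Low doses of ICI118,551 raise BRET at room temperature despite the dynamin block, and that pair needs its incubation on ice.

But mine is an established AT1 assay, and AT1 gives ordinary curves at room temperature. I am introducing no new ligand, and the supposed curve has no hump to explain. So yes, I can keep the bench incubation, subtract the tracer-free ratio, normalize to tracer alone, and report the midpoint as an overall IC50 with its temperature, bearing in mind that AT1 curves can need a two-site fit.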